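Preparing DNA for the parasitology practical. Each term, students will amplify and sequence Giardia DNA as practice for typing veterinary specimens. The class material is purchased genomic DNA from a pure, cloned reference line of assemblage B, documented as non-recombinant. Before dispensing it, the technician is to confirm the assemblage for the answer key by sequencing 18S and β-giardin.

1. Amplify both loci alongside blanks, so that carry-over will be noticed.

2. Align the reads with reference sequences to assign each an assemblage.

3. Omit glutamate dehydrogenase. That third locus is needed when screening cat faeces for zoonotic types, where it can reveal B despite two F results. A pure, non-recombinant clone has only one assemblage to find.

4. If both reads are B and the blanks are empty, enter B in the answer key and dispense the DNA.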